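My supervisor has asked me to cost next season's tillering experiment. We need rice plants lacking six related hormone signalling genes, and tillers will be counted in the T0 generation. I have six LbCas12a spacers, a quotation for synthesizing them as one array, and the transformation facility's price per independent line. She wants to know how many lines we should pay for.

The bill depends on the fraction of lines that are biallelic at all six sites, and that depends heavily on the construct. Cas12a can cut up the quoted array itself, but in stable rice that does not guarantee thorough editing. Even with its own ubiquitin promoter and ribozymes at both ends, a compact array will probably give only a minority of complete knockouts. I need to settle the vector first.

1. I will give the nuclease and guides separate strong Pol II promoters, avoiding one long U6 transcript.
2. I will make each guide a hammerhead-crRNA-HDV unit and join all six by Golden Gate assembly. These first two choices matter most, and neither the separate promoter nor the individual ribozymes will suffice alone.
3. If size forces a compromise, I will put the nuclease and array on one transcript, end the array with an extra direct repeat, and budget for fewer knockouts.
4. I will check the design here, because experience differs among laboratories and the ranking rests on few guide sets with callus at 32 °C. Any alternative gets identical spacers and at least 30 independent lines per design. Three lines would reveal only a gross failure.
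5. I will call each site wild type, monoallelic, biallelic or chimeric, confirm restriction assays by amplicon sequencing, and rank designs by the observed fraction f that are biallelic everywhere.
6. I will order at least ln(0.05)/ln(1-f) lines, rounded up, for a 95% chance of one fully biallelic plant. That means 5 lines if f is 0.5, but 29 if f is 0.1. Replicated tiller counts will need more.

Rates tend to fall as targets are added, so the estimate stays provisional until I have measured f. If one site lags, I will suspect its spacer before its place in the cassette.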